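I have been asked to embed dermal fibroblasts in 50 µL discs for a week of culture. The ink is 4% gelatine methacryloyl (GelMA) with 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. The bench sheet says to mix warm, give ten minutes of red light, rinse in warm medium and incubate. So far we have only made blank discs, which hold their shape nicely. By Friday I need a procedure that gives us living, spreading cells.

A firm disc tells me little about how much DMA has reacted. After so short a cure, most can still be free, and its toxicity rises steeply with temperature. Hurrying won't be enough, because a warm rinse heats the cells while monomer still surrounds them. I could lose half or more. I need to cure and wash cold, and warm up last.

1. I'll keep DMA at 2%, put the lamp in a 4 °C enclosure, and chill the moulds and medium.
2. I'll dissolve the GelMA warm and use blank ink to find how far it can cool and still be pipetted.
3. I'll harvest cells just before each batch, since waiting harms them even on ice, then add them to cooled ink and cast promptly.
4. I'll cure at 4 °C, starting with ten minutes at 625 nm and about 44 mW/cm². Cold slows the reaction and also sets gelatine physically, so a blank must first survive an hour at 37 °C.
5. I'll wash twice at 4 °C for ten minutes, with about 3 mL of medium per disc.
6. I'll replace the medium, and only then move the discs to 37 °C.

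Chilling before curing stiffens some GelMA gels. This recipe may change little, but I'll fix the chilling time and measure the stiffness of both cold discs and room-temperature controls.

I'll stain both sets on days 0, 1 and 7 and look for spreading. The first stain will miss delayed death, and a dip to around two-thirds alive the next day can still end in recovery. The controls matter because the evidence for cold protection covers just one fibroblast line and one chemistry, and the cold wash's own contribution is unknown.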